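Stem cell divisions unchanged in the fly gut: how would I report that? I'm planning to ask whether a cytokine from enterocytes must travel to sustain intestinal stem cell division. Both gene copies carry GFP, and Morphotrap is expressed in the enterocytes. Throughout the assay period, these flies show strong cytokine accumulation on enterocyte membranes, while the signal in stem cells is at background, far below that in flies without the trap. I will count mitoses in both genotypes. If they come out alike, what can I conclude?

You can conclude that stem cell division, under your conditions, does not need the cytokine's normal dispersal. The ordinary comparison is the right one.

The time to distrust a normal phenotype is when the trap has not been seen to capture the ligand. In C. elegans, for example, Morphotrap on body wall muscle works for a Wnt but does not visibly capture the YPET-tagged FGF EGL-17, and sex myoblasts migrate normally although they require dispersal. Your description rules that situation out. Your own fusion accumulates on your own trap tissue, and the target cells lose it during the period that matters. Whatever makes some pairings fail, it is not preventing capture in yours.

So run the experiment in the usual way.

1. Raise trap and no-trap flies together, both with the two tagged gene copies. Match them for sex, age, food and temperature.

2. Dissect the midguts at your chosen time, then fix and stain both groups together for phospho-histone H3 to mark mitotic cells.

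3. Code the slides and count positive cells over the same extent of each gut.

4. Treat each gut as one observation. Estimate the ratio of mean counts between genotypes with a model suited to count data, such as a negative binomial model, and give its confidence interval.

5. Read the ratio against the size of change you consider biologically meaningful. A clear fall means that normal division depends on the cytokine spreading. A ratio near one, with an interval that excludes a meaningful fall, means that division carries on without that spread.

6. Present the counts beside the accumulation and depletion images you already have.

For the outcome you describe, write that retaining the cytokine on enterocytes depletes it from stem cells without appreciably changing their rate of division.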